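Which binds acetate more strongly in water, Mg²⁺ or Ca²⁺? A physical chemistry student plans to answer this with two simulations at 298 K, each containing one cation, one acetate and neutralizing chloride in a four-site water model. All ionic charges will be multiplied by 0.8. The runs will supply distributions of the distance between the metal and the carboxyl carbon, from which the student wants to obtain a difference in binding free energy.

Start with what a trajectory measures: the populations that its force field produces.

1. Sample those populations for about 3 μs per condition. One option is well-tempered metadynamics on the metal–carbon distance and the metal's water coordination, with switching radii of 0.275 nm for Mg²⁺ and 0.310 nm for Ca²⁺.

2. After reweighting, let Pb be the probability of distances below 0.4 nm, and Pu the probability of a distant, unbound shell of volume Vu. Then ΔG° = −RT ln[(Pb/Pu)(Vu/V°)], where V° = 1.66 nm³. Correct this for ionic strength.

3. Write each converged result as ΔG°(sim) = ΔG°(true) + e, where e is that ion's force-field error. Longer sampling cannot remove e.

4. Define S = ΔG°(Ca) − ΔG°(Mg), so that positive S favors magnesium. Subtraction gives S(sim) = S(true) + e(Ca) − e(Mg). The simple comparison therefore works only if the errors are equal.

5. A shared scaling factor does not guarantee equality. For acetate with one parameter set in SPC/E water at 310 K, 0.8 underbinds Ca²⁺ while describing Mg²⁺ acceptably, adding about 3 kJ/mol to S. In the student's model, this is a risk to test.

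6. Estimate each error as ΔG°(sim) − ΔG°(experiment), and compare S with experiment too. Do so with and without solvent-shared pairs. If agreement depends on the cutoff, match the bound-state definition to the experiment before refitting.

7. Adjust whichever ion still misses. If Ca²⁺ underbinds, try 0.85 for its whole system first, with a switching radius of 0.3067 nm. That factor was fitted to a broad experimental range in another model, so repeat the comparison. Confirm that distances to bound carboxyl oxygens remain near 0.21 nm for Mg²⁺ and 0.23 nm for Ca²⁺.

The student should keep 0.8 for both if it reproduces both affinities and their difference, and otherwise calibrate them separately before naming a preferred ion.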